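A microbiologist would naturally assume that arabinose, added to switch on CRISPR silencing in E. coli, does nothing else. Yet the usual dose itself suppresses the carbon-utilization gene gusA, probably because cells favour the added sugar. Give the control arabinose too, and there is hardly any activity left to silence.

Notice that perfect matching doesn't help. Once a background ingredient has spent the range, the treatment has nowhere to go.

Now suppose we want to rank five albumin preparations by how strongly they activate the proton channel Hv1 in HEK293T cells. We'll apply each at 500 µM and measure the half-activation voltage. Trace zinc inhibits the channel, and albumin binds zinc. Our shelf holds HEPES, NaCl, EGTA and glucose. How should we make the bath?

You may want EGTA everywhere to take zinc out of the picture. But like arabinose, it would sit in the control and might do the treatment's job. As it happens, 1 mM shifts activation by about −40 mV, and albumin then adds nothing, probably because both favour the activated voltage sensor. Good and poor preparations would look equally useless.

So rank them without chelator, in 100 mM HEPES, 100 mM NaCl and 10 mM glucose at pH 7.5. The microbiologist can often just drop the sugar, but we still have zinc to account for. Retest the best preparations on H140A, a channel mutant that binds zinc about thirtyfold more weakly. An undiminished response argues against zinc removal. Then test association by FRET, with an unrelated protein of similar mass as your negative control.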